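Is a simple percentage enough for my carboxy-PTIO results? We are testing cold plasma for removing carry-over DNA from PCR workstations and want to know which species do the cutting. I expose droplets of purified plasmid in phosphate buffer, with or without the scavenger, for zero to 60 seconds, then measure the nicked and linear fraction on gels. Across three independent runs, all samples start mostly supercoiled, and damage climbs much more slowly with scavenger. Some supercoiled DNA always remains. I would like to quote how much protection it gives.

Yes, the usual calculation is fine. Trouble comes when a scavenger is applied to living cells, where it may cause breaks that mask its protection. In lymphocyte comets, carboxy-PTIO alone can produce damage of somewhat over half the scale. That is not well replicated, and other cell assays give different answers, so anyone working with cells should check unexposed ones with the scavenger.

Your droplets contain purified plasmid, with no metabolism, membranes or nucleases, and your question concerns naked DNA too. The cellular problem does not arise.

Plot the damaged fraction against time. For each exposure, take protection as 1 − (S − S₀)/(V − V₀), where S and V are the damaged fractions with scavenger and with buffer, and S₀ and V₀ come from their zero-second lanes. Multiply by 100, and report the mean and spread over your three runs, together with the exposure time.

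Describe the result as protection of plasmid in buffer. Because carboxy-PTIO reacts with more than nitric oxide, confirm the species by direct measurement or an unrelated scavenger.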